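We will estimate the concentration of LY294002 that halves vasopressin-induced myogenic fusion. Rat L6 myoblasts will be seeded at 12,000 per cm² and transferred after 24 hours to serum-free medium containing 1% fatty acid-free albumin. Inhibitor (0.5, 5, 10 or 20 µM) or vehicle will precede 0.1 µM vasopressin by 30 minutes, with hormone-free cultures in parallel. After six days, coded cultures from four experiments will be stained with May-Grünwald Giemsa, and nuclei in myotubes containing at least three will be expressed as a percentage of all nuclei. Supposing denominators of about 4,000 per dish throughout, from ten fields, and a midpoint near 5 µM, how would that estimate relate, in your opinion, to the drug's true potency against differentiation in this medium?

The fusion index is the share of nuclei that have entered myotubes. Because myoblasts must touch to fuse, it depends on cell density as well as differentiation. That raises the question of whether six days of PI3K inhibition without serum could lower the index simply by killing cells or slowing their growth. If so, the treated dishes would have fewer nuclei in the same area. Here, ten fields yield about 4,000 nuclei at every dose, so the inhibited cultures end up as dense as the controls, and sparseness does not explain their failure to fuse.

I would therefore take roughly 5 µM as a fair estimate of the drug's potency against vasopressin-induced differentiation, measured as fusion in this medium. It is also a plausible value for LY294002 acting on PI3K in intact cells. Subtract the hormone-free baseline, express each dose relative to vasopressin plus vehicle, and fit the four experiments separately. Report the midpoint with its confidence interval and the nuclear counts alongside it.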